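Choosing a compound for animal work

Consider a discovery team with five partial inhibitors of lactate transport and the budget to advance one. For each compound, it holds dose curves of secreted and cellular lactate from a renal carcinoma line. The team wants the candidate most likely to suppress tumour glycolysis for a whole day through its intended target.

A quick ranking by secretion could reward a transient effect, which lactate build-up later offsets, or slight cytoplasmic acidification, which slows glycolysis whether drug or medium causes it. Cellular lactate resolves neither problem. For each compound, measure permeability from the intracellular pH response to lactate removal, follow output for about 16 hours, and monitor intracellular pH. Favour compounds that lower sustained flux in step with permeability at unchanged pH. Verify this in the intended line, because evidence is inconsistent: pancreatic lines can recover, breast cancer and osteosarcoma lines sometimes do not, and lactate itself curbs glycolysis in mouse T cells.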